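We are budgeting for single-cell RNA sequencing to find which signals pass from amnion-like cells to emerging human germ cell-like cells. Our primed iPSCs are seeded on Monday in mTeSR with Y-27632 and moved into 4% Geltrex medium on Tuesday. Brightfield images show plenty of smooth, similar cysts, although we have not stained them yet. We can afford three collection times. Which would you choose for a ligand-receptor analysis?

Move the first Geltrex feed to Monday, two hours after seeding, before you pay for any libraries. Starting it on Tuesday favours epiblast-like or amniotic cysts without germ cell-like cells, so your analysis would lack its receiving population whenever you collected.

Set up a pilot on a 1% Geltrex coat, using 30,000 cells/cm² and 10 µM Y-27632. After two hours, switch gently to cold-mixed mTeSR with 4% (v/v) Geltrex, keeping the inhibitor at 10 µM. Omit it from 24 hours after seeding onward, while refreshing the Geltrex medium each day. Proceed once day 3 staining shows clusters sharing SOX17, TFAP2C and NANOG.

Then collect at 24, 36 and 72 hours from seeding. These should capture ISL1-positive amnion-like cells, the first SOX17-positive, ISL1-negative cells, and small germ cell-like clusters, respectively. Budget for a rare population, since a few percent at 72 hours means only a few hundred among 10,000 cells. BMP and WNT are the likely signals, but expression alone cannot prove that, so follow up with inhibitors.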